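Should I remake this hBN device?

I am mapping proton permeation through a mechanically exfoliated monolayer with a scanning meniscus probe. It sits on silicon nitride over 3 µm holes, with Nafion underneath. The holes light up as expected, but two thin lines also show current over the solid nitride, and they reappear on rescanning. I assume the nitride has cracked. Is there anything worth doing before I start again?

These maps arise from protons leaving the meniscus, crossing the hBN and reaching the Nafion by any available route. Flat hBN on nitride offers no onward route. A wrinkle, however, has space beneath it, probably filled with water, which can carry protons to a hole. You can therefore get repeatable lines with both crystal and nitride intact.

Before remaking anything, record atomic force microscopy height and adhesion images of the finished device. Images from before Nafion coating will miss wrinkles formed during that step. Include nearby holes, even ones you did not scan for current. Overlay the maps and look under each line for a ridge a few nanometres high that continues to a hole. The meniscus broadens the signal, so the widths need not match.

A connected ridge supports real transport. If there is none, pursue your crack theory. Either way, measure background on flat supported patches clear of ridges and rims.

This behaviour has rarely been documented, and it has no established typical current, so magnitude alone cannot settle your case.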